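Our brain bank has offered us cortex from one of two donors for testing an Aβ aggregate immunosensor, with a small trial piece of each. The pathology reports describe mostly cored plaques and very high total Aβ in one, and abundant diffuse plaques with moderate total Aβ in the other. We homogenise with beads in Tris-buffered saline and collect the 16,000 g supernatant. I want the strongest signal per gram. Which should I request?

Best answer: Try the diffuse case first. Your spin removes most dense cores, however much Aβ they hold, but probably leaves fragments that the beads release from loose plaques. The tissue with less Aβ can thus give more signal without containing more small oligomers. If you moved to 100,000 g, those fragments should sediment and the other donor might win.

This rests on limited mouse evidence, so use your trial pieces. Split each supernatant, spin half at 100,000 g and measure dilution series on your sensor. Choose the donor that leads at the force you will actually use.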